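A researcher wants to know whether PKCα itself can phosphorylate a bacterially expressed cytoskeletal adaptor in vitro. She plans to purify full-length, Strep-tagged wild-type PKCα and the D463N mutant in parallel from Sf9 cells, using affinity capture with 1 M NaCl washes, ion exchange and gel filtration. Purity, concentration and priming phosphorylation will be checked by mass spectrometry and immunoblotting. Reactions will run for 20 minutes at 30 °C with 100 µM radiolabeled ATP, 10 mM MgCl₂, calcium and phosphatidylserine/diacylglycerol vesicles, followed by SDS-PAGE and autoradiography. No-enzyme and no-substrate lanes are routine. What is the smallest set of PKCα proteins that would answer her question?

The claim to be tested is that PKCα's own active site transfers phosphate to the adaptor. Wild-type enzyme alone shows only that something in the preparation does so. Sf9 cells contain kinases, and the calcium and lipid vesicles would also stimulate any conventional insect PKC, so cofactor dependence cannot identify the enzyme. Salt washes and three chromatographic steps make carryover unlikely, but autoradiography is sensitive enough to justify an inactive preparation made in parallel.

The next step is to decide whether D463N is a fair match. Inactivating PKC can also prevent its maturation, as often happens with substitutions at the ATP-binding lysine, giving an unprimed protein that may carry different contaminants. D463N instead removes the catalytic aspartate, and the planned checks will show whether it is primed. Could a primed mutant still have lost more than catalysis? The sequence cannot settle that, but limited experimental evidence on this mutant indicates that it can bind ATP far more weakly than wild type and behave differently in cells, where the equally inactive D463H stays closer to normal. Results vary between laboratories, so anyone interpreting a failed rescue should check by comparing both mutants and measuring their ATP affinities.

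Here, however, the readout is phosphate transfer between purified proteins. The mutant only has to be inactive and to have passed through the same purification. Weak ATP binding would not make it active, nor stop a contaminating kinase from labeling the adaptor. Autophosphorylated PKCα is identified by the no-substrate lane, and activity arriving with the bacterial protein by the no-enzyme lane.

The smallest set is therefore wild type and D463N, compared in equal amounts as planned. Adaptor labeling with wild type and little or none with the mutant would be strong evidence that PKCα itself phosphorylates it in vitro.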